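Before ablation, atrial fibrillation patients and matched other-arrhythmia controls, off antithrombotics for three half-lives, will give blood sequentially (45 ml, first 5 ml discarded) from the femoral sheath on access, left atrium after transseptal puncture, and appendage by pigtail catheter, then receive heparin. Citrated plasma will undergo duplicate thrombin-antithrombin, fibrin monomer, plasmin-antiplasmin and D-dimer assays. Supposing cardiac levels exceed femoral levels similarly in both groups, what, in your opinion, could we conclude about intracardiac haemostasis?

Sampling site is inseparable from sampling order here. Femoral blood is drawn at first access, whereas cardiac blood follows sheath placement, septal puncture and catheter manipulation, all without anticoagulation. Injured tissue and catheter surfaces generate thrombin within minutes, so thrombin-antithrombin and fibrin monomer can rise substantially over this interval, with plasmin-antiplasmin and D-dimer potentially following. Discarding 5 ml clears catheter dead space but cannot remove markers already circulating. Moreover, D-dimer persists for hours while blood recirculates in about a minute, making a large standing gradient between sites unlikely.

A similar rise in both groups is just what the shared procedure would produce. You could conclude that markers were higher after instrumentation, with no detected excess specific to atrial fibrillation. You could not conclude that the undisturbed atrium or appendage is prothrombotic, and procedural activation might mask a modest group difference.

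To test for local production, draw a simultaneous peripheral sample with each cardiac sample, through comparable catheters, and compare those paired differences between groups.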